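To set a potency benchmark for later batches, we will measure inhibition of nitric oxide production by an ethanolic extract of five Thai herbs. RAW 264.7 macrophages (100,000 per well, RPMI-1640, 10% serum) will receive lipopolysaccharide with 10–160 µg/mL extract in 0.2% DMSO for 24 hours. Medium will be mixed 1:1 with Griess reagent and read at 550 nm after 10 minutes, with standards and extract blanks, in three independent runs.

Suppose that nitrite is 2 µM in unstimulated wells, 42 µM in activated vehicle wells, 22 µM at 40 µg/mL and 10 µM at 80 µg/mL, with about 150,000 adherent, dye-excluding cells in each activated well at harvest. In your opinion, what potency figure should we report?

Let's start with the window. Activation adds 42 minus 2, or 40 µM nitrite. At 40 µg/mL we have 20 µM above baseline, which is 50% inhibition, and at 80 µg/mL we have 8 µM, which is 80%.

Could we simply be losing macrophages? We would need to lose about half to explain the midpoint, yet every activated well holds about 150,000 adherent, dye-excluding cells. Dye exclusion can miss subtle stress, but with both number and attachment preserved even at twice that dose, toxicity is an unlikely explanation.

Now, the Griess method grew up on clear water samples. It relies on little background colour and on nothing competing for nitrite once we acidify. Does our herbal mixture qualify? It may be coloured, but our extract blanks subtract that. Its phenolics could also consume nitrite in acid. If we assume roughly 10% phenolics, 40 µg/mL gives us perhaps 10 to 20 µM, competing against tens of millimolar sulfanilamide in the usual reagent. That is around a thousandfold excess, so losing half the signal this way is unlikely. Some nitric oxide could be scavenged during culture, but that would be part of the activity we are benchmarking, and we aren't claiming a mechanism.

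So we report an IC50 of about 40 µg/mL for inhibition of LPS-induced nitric oxide production, measured as nitrite at 24 hours, with no loss of viable cells at that concentration. We give the fitted value and spread from our three runs, and compare later batches under the same conditions.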